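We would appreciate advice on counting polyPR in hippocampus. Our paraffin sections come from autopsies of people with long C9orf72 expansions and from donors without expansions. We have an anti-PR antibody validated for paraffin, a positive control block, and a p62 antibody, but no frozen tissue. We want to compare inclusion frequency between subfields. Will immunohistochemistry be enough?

It will. Lysate confirmation becomes necessary in knock-in models, where long polyPR from an endogenous promoter can be expressed without staining. You are counting inclusions in patient tissue, which PR antibodies can detect.

Stain cases, control donors and the positive block together using the validated retrieval protocol, with p62 on adjacent sections. Count blind, and divide PR inclusion-bearing neurons by total neurons in each subfield. Sample generously because PR inclusions are rare, then compare subfields within donors. Report the values as inclusion frequency.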